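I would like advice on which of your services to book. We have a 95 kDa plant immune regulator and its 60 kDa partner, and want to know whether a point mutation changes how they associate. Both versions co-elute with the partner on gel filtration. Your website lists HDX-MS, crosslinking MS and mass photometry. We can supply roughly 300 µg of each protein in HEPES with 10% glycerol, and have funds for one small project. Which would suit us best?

Mass photometry is the best first booking if you want to know whether the mutation changes binding strength or stoichiometry. Gel filtration usually runs at micromolar concentrations, where a weakened complex can still hold together. Mass photometry works at tens of nanomolar, should resolve your 60, 95 and 155 kDa species, and needs only a few micrograms.

1. Supply wild type, mutant and partner separately, freshly gel filtered, at a few micromolar or above, with accurate concentrations.
2. Include matching glycerol-free buffer. Glycerol can add background, but dilution normally takes care of it.
3. Request each protein alone, then both mixtures at roughly 5 to 50 nM, in triplicate with equal equilibration times. The individual proteins matter because a regulator dimer or other oligomer could complicate assignment.

Less complex with the mutant would indicate weaker binding. If both complexes stay fully assembled, they are too tight to rank this way, and if both fall apart, microscale thermophoresis or BLI would suit them better.

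Choose HDX-MS instead if your main question is whether the interface or conformation changes. This matters if the proteins touch at more than one site, since one contact could hold the complex together while the other is lost. Your 300 µg may be enough, but HDX-MS costs more and needs near-saturated complexes. Crosslinking MS is better for mapping overall architecture than subtle mutant effects.

Before committing the budget, ask whether a short mass photometry session could leave enough for HDX-MS.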